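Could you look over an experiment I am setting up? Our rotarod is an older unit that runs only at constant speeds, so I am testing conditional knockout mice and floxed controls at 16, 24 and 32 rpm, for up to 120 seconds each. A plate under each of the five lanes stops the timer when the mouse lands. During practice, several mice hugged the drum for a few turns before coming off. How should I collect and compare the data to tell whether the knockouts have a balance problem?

Put a camera on the lanes, because the plates cannot distinguish stepping from hugging the drum. Even at constant speed, a mouse that lets go readily can look unbalanced beside one that hangs on. Removing mice at their first turn would create another problem, since any real difference in hanging on would go unmeasured.

1. Let each run continue to a landing or 120 seconds. Log when the mouse first completes a turn while clinging, and count all such turns.
2. Call the time before that event walking time, and everything afterward remaining time. Runs without a turn are all walking time. Flag those runs and any that reach the cap.
3. Compare both portions, their total and the turn counts by genotype and sex, with speed and trial repeated within mouse.
4. See which portion holds the gap. Less walking supports a coordination problem. Comparable walking followed by fewer turns and earlier landings points toward grip or willingness to stay on.

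Before dismissing a balance problem, make sure the confidence interval for walking rules out a loss you would care about. Before claiming weakness, compare body weights and measure grip strength.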